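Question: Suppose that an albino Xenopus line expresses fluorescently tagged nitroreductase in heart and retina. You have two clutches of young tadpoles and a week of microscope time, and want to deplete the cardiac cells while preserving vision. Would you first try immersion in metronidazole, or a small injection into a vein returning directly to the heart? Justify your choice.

Model answer: The options differ in whether one susceptible tissue gets the drug ahead of the other. A pulse is strongest near its entry and weakens as it mixes, so it may cross a killing threshold only at its first stop. Here that stop is the heart. Immersion offers no such advantage and risks the vision we need.

In zebrafish larvae, caudal vein injection can ablate heart cells without detectably depleting transgenic retinal cells, probably through this first-pass exposure. Neither whole-body dilution nor neural permeability therefore rules injection out, although success in tadpoles is only a suspicion.

I would try injection, testing several doses against vehicle and measuring background-subtracted fluorescence in both organs. I would keep the lowest dose that depletes the heart, provided that the retinal confidence interval excludes unacceptable loss.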